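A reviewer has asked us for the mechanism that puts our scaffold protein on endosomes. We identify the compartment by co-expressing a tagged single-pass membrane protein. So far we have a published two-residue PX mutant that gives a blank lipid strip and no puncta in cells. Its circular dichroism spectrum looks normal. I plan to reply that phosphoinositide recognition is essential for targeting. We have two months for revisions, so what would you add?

Split the mutant into its single substitutions, and test each for protein association as well as lipid binding. A blank strip shows that lipid binding is impaired, but cannot show that this caused the mislocalisation. A normally folded domain may have lost a partner too.

That is what happens with the standard TKS5 PX mutant, R42A/R93A. The R42A change wipes out detectable phosphoinositide binding while leaving MT1-MMP association and endosomal targeting mostly intact. The R93A change destroys association and targeting despite leaving most lipid binding. Together they produce just the picture you describe.

I would spend the two months as follows.

1. Run lipid-binding assays and co-immunoprecipitations on both singles, as whole scaffolds and as isolated domains. Put your tagged membrane protein among the candidates, since it may be recruiting the scaffold. Look for variants with one activity lost and the other preserved.
2. Outline endosomes using the marker channel and measure each variant's intensity within them. Counting cells with puncta can miss partial effects. Keep scaffold and partner levels comparable throughout.
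3. Take away the lipid while imaging the wild-type scaffold. If it is endosomal PI3P, 6 µM SAR405 works within 15 minutes. A pool that depends on a different lipid should persist and provides a control.
4. If a partner emerges, remove its cytosolic tail and measure recruitment in cells lacking the native copy, which could otherwise mask the effect.

Claim two inputs if the selective mutants and these independent tests support each other. Your domain needs its own residue assignments, and its functions may not separate. With only the combined mutant, tell the reviewer that targeting needs an intact PX domain and that the lipid's share remains open.

Also acknowledge that strips are qualitative, that co-immunoprecipitation can reflect indirect association, and that lipids could count for more without an overexpressed partner.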